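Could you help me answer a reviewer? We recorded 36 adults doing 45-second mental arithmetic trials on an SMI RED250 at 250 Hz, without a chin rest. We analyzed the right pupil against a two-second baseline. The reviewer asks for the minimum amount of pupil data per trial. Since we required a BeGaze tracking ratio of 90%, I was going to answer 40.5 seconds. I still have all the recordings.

Your cutoff guarantees no minimum. SMI does not count blink-labeled time as lost and apparently lets a blink last indefinitely, so long dropouts can go unpenalized. Even at 98%, over a third of one eye's data may be absent.

Export timestamps, diameters and event labels for both eyes. Before any interpolation, count right-eye samples with a positive diameter and no blink label. Divide by 250 for measured seconds, then by 45 for coverage.

Next, drop trials whose longest blink exceeds 5,000 ms, and check the rest for low coverage. Require baselines to have at least 200 valid samples and no blink over 500 ms. Adjust these starting values to your distributions, and be prepared to lose a substantial share of trials. Trim 100 ms from either side of each blink, finish cleaning, and recount for usable seconds.

Give the reviewer the median and minimum of both times, plus exclusions per rule. Evidence on the usual discrepancy is thin, so plot coverage against the ratio to see yours.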